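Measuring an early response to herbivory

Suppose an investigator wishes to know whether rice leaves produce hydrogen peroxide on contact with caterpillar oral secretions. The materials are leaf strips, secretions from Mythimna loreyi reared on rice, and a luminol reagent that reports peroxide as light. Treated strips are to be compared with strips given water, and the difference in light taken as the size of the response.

Begin by dialyzing the secretions in tubing with a 3.5 kDa cut-off, saving the fraction that remains inside. Rest the leaf strips in sterile water, measure their baseline, and apply this fraction at a final dilution of 1:100. Measure again at one, three and five hours, carrying water-treated strips through the same schedule.

The crude material is a poor starting point because it acts on the assay itself. Even diluted 500-fold, and in the absence of tissue, it lowers luminol chemiluminescence. Strips exposed to it can give a flat trace, which may reflect either a concealed burst or little peroxide production. The water control cannot separate these explanations, since omitting the stimulus also omits the interference.

The dialyzed preparation yields measurable H2O2 in rice engineered for high responsiveness, and less in ordinary rice. Small molecules that might provoke a response are lost through the tubing, so findings should be attributed to the high-molecular-weight fraction.

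When crude secretions give a flat leaf-strip trace, record it as inconclusive and repeat the measurement with the retained fraction.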